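Staining cultured urinary tract lining for APOBEC3 is meant to reveal whether BK virus provokes these defence enzymes. It does so at about three weeks. Earlier samples can be negative despite abundant viral protein, possibly because the tissue's interferon alarm is slow to sound.

Serum tests of whether a gene keeps glioma cells stem-like also need patience. Normal and knockout cultures both flatten at first, and only the regrowth of spheres, weeks afterwards, clearly distinguishes them. Stopping either experiment early erases a real difference.

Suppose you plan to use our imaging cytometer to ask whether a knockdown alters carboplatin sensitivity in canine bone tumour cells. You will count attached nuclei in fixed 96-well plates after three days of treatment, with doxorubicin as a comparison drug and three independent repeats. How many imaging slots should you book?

That depends on whether one endpoint can support a negative answer. Cell loss may trail drug damage as the enzymes trail infection, and your controls, like the glioma controls, may reveal themselves late. An arrested, doomed cell still has a countable nucleus, so resistance could be understated.

In one ovarian model read by protein stain, carboplatin resistance can be undetectable at 72 hours yet exceed tenfold at 120, probably through delayed death. For canine nuclear counts this is only a suspicion, but consistent repeats or a doxorubicin shift cannot dispel it. Book six slots, covering 72 and 120 hours for each repeat. Keep untreated wells below confluence, add lower doses, and compare IC50 ratios at both times before reporting no effect.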